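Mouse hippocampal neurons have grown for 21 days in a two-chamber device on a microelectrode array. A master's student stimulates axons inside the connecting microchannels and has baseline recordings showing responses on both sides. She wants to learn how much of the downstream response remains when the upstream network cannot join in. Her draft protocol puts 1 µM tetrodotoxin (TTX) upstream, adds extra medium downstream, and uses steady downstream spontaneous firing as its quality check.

**1. What false conclusion could her draft produce?**

She could lose around nine tenths of her evoked responses and credit them to the upstream network. Yet TTX can disable the stimulated axons themselves, probably by entering the channels against the flow. Her quality check would still pass, because downstream neurons fire spontaneously without those axons.

**2. What should she do instead?**

She should apply CPP and CNQX upstream at 50 µM each. Blocking NMDA and AMPA/kainate receptors keeps backward-traveling spikes from igniting bursts while the axons continue to conduct. She should keep the downstream surface about 2 mm higher, wait 20 minutes, and repeat her baseline stimulation. A sham medium exchange controls for handling.

**3. How can she tell whether it worked?**

She should count spikes per electrode 10–300 ms after each pulse on both sides. Upstream network responses should disappear, although isolated spikes may remain, and downstream counts should stay near baseline. A downstream decline calls for checking antagonist leakage. The supporting evidence is limited, so she should verify this in each device.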